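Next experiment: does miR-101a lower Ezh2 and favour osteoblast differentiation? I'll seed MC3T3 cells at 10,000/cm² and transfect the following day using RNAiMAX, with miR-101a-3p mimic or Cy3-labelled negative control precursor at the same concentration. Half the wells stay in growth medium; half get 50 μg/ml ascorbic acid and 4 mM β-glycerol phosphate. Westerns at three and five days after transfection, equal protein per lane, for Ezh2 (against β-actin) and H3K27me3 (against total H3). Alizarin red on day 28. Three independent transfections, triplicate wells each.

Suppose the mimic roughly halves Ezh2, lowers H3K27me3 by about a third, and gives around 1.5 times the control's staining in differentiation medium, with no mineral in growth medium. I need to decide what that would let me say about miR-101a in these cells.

The comparison rests on the mimic and control wells differing mainly in the RNA sequence. Could the Cy3-labelled control and the mimic differ enough in toxicity to produce these results? Both use the same RNAiMAX treatment and RNA concentration, so they share the main source of transfection stress, and a Cy3 label is normally well tolerated.

The Westerns are loaded by equal protein and normalised to β-actin or total H3, so modest cell loss would not itself halve Ezh2. Alizarin red is more sensitive to cell number, but MC3T3 cells seeded at this density should reach confluence within about a week, leaving roughly three weeks in which small early differences matter little. The two readouts also argue against a single toxic explanation. A mimic harmful enough to depress Ezh2 would be expected to give less mineral, while a harmful control would not explain why its Ezh2 is higher. The blank growth-medium wells show that staining depends on osteogenic conditions.

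The pattern is biologically coherent. Ezh2 is a recognised miR-101 target, and a smaller fall in H3K27me3 fits a mark that turns over slowly. A transient mimic can also influence early differentiation and leave a difference at day 28.

If the three transfections agree, I can say that raising miR-101a-3p lowers Ezh2 and H3K27me3 in MC3T3 cells and enhances osteoblast differentiation, measured as about 50% more mineral staining, without being sufficient to cause mineralisation in growth medium.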